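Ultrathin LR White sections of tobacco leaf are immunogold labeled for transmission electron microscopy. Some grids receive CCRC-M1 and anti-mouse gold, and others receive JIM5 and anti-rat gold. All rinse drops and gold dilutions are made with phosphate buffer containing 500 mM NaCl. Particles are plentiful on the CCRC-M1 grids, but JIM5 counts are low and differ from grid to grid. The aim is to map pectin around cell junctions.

**1. What should be changed first?**

Move the JIM5 washes and anti-rat gold dilution to 100 mM NaCl in 10 mM potassium phosphate, pH 7.2. Leave the CCRC grids at 500 mM. High salt can make JIM and LM binding unreliable, and the gold diluent counts because the bound primary soaks in it throughout that incubation.

**2. Why do sparse particles not establish scarce pectin or defective gold?**

Gold, like a fluorophore, reports only primary antibody that remains on the section. Salt probably loosens that antibody from its glycan, which would mimic either explanation. Success with mouse CCRC-M1 says nothing about how well rat JIM5 holds on.

**3. How can the cause be established?**

Compare particles per square micrometer of wall on replicate serial sections at both concentrations, changing nothing else. Give each condition known positive tissue and no-primary grids. A rise above background at 100 mM implicates salt, whereas poor positive controls in both point toward the antibodies. The check matters because the guidance comes from limited practical experience with Arabidopsis fluorescence.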